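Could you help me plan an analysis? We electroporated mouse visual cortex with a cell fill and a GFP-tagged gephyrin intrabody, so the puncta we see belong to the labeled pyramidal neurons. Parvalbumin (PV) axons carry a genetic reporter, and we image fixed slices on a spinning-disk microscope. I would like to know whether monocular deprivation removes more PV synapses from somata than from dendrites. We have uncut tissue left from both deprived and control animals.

Most people would begin by counting PV boutons beside intrabody puncta. However, gephyrin goes undetected at up to about a third of somatic PV synapses, compared with around a tenth on dendrites, and intrabodies do not fix this. Half or more of the boutons beside a soma may lack puncta, though some probably innervate neighbors. Scaffold loss could therefore pass for synapse loss.

I would proceed this way.

1. Stain the remaining tissue for VGAT and GABA-A receptor α1, and let these define synapses. Use the intrabody only to annotate them.
2. Require a touching PV bouton with VGAT, apposed in 3D to α1 on your neuron's surface. Try a maximum edge separation of 0.15 µm and several thresholds above background.
3. Measure missed synapses on somata and dendrites separately, preferably against electron microscopy in both groups. My figures are tentative, and α1 coverage is unverified.
4. Subtract the chance count obtained with a shifted α1 channel, then divide by each compartment's detection rate.
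5. Show all contacts and confirmed contacts per cell and compartment. If they disagree about deprivation, investigate labeling first.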